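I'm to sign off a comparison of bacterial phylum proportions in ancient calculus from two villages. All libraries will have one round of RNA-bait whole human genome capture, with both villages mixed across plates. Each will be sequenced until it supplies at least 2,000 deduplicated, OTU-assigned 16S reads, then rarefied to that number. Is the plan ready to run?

Plate effects would be the usual objection, but mixing the villages keeps plate from standing in for origin.

We are using the by-product of an enrichment, where a healthy count of candidates can conceal a poor usable yield. For unknown reasons, this capture can roughly halve the share of calculus 16S reads assigned to OTUs, with no fall in the 16S proportion. That leaves a project short if its depth is set by aligned reads and shotgun expectations.

Our target, however, is counted after assignment, so the loss can't leave us below it unnoticed. We also want only phylum proportions, which stay similar after capture at about this depth. I'll approve the plan as written: reach 2,000 assigned reads, rarefy, and compare phyla.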